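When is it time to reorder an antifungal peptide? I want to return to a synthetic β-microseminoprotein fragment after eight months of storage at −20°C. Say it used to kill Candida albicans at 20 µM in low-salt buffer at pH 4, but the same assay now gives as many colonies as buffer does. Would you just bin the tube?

Try EDTA first. The full-length protein can look inactive yet kill with EDTA, and its stored peptides can regain activity that way too, though evidence is thin and the cause unsettled. Adding no calcium doesn't guarantee a metal-free sample.

At pH 4, compare buffer, 20 µM EDTA, 20 µM peptide, and the two combined. Recovery may be partial. Use less EDTA if it kills alone. If nothing kills although known active material does, reorder. If just the combination works, label the tube as needing EDTA and keep it for experiments that tolerate chelators.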